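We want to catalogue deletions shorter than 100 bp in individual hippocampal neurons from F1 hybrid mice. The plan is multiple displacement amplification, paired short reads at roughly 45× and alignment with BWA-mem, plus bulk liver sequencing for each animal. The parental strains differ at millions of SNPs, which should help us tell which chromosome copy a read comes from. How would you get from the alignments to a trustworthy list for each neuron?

The usual approach links each candidate to a heterozygous SNP and rejects it if any read on the deletion haplotype looks like reference, but this can discard real deletions. Although it works for single-nucleotide variants, it misses about 30% of known, phaseable germline deletions in human neurons processed your way.

Start by identifying heterozygous deletions in the liver data. In a few neurons, take those that reads connect to a SNP and calculate the fraction recovered with zero, then one, reference-looking read allowed on the deletion haplotype. Never allow deletion reads on the opposite haplotype. In human neurons, the allowance roughly halves the misses while raising the false discovery rate. Stop at one, because accuracy beyond that is unknown.

Pair the allowance with these controls in every cell:

1. Remove candidates with more than 40% of their phaseable supporting reads inverted.
2. Remove those whose internal germline heterozygous SNPs average more than 10% minor-allele reads.
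3. At each support count from two upward, divide the candidate count by the number of phaseable positions with that coverage.
4. Fit these rates as a constant, representing real deletions, plus an exponential decay, representing errors. Choose the lowest support threshold giving an estimated false discovery rate below 10%. This is serviceable, though it hasn't been shown to outperform a fixed cutoff.
5. Drop cells whose rates don't decay or whose fit doesn't converge.

Then sequence amplicons across a sample of calls, remembering that early chimeras in the amplified DNA can also pass. Unamplified DNA from a kindred clone would address that, but mature neurons won't supply one.

Is this sure to work in mice? No. The figures describe inherited human deletions and may not carry over to mice or to somatic events. Let your pilot decide: keep perfect linkage if it misses little, and adopt the allowance with these controls if it recovers substantially more.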